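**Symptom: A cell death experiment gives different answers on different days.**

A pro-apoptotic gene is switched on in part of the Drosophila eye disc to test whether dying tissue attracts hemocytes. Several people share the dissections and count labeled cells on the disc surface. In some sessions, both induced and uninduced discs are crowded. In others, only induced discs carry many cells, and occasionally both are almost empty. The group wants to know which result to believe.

**What to suspect:** Compare how people wash the discs. A quick rinse leaves a variable coating of loosely attached hemocytes. Moderate washing clears these and can expose a more firmly held population, while rough washing removes that too. The same biology could produce all three outcomes, so pooling sessions will not settle the question.

**What to do:**

1. Use a nuclear genetic hemocyte reporter if possible. If antibodies are necessary, tally all washes and agitated incubations, and validate the whole stain against a reporter.
2. Collect induced discs, uninduced discs and a positive control, such as discs undergoing Myc-driven competition.
3. Fix them all at room temperature in 4% paraformaldehyde for 30 minutes.
4. Agree on one gentle rotator setting, and wash in PBS with 0.1% Tween-20 for 10 minutes at a time. Standing tubes in a rack may not dislodge loose cells.
5. Mount a portion of each group at every wash count from zero to five, plus a portion after any full stain.
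6. Graph the counts. Adopt the point where uninduced discs reliably carry few cells and the positive control keeps clearly more, typically three or four washes. Do not abandon washing because uninduced discs lose more cells. The comparison depends on that difference.
7. Have everyone use this protocol on new samples. Crowded, scattered controls suggest underwashing, whereas a bare positive control suggests overwashing.
8. Compare hemocyte nuclear areas, including on unwashed discs. Larger areas suggest flattened cells without requiring any to detach.
9. State the result as wash-resistant hemocytes per disc, giving the number, length and agitation of the washes.

**Caution:** Support comes mostly from Myc competition, and labs do not all agree. Use the graph to test whether the approach suits apoptotic eye discs. It does not measure all contacts in vivo and may not apply to embedded cells.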